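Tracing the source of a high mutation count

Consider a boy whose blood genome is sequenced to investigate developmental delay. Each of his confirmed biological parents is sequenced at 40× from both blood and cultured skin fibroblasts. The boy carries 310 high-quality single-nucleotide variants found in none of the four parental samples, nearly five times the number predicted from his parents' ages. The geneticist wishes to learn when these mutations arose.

When parents are represented by blood alone, a clone that has lost part of a chromosome can hide transmitted alleles and inflate the count. Such alleles would remain heterozygous in skin. Here the fibroblasts lack them too, so the variants can be accepted as new.

Analysis therefore follows the ordinary course. Phase the variants and compare the paternal proportion with the typical 77%. A significant surplus from either parent suggests that parent's germline. Equal contributions, together with many allele fractions below 0.4, suggest mutation after fertilization.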